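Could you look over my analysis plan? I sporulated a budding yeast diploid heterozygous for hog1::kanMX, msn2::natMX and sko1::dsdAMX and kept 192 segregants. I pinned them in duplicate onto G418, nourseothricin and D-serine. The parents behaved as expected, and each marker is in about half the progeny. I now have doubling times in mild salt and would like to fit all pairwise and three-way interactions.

Before fitting, type SKO1 by PCR in all 192 segregants. D-serine calls can be wrong far more often than antibiotic calls, and your checks could miss it. Duplicate pins repeat systematic mistakes, the parents do not cover the recombinant backgrounds, and opposite errors cancel in the ratio. Random miscalls of 15% would shrink the SKO1 terms by about 30%, while miscalls tied to fitness could invent interactions.

1. Take cells from the stocks used for the salt assay, whether they grew on D-serine or not.
2. Pair one flanking primer with a cassette primer and an internal SKO1 primer, placed to give distinguishable bands. Run both parents and a no-template control.
3. Redo empty lanes. Where both bands appear, restreak and check ploidy.
4. Test HOG1 and MSN2 in about 30 strains across the eight classes. A confirmed error means typing everyone at that locus.
5. Retest conflicts from single colonies, and keep plate, PCR and final calls separately. Fit the final calls, with unresolved ones missing.

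Little is known about how often this happens across laboratories, so tabulate your disagreements to learn your own rate.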